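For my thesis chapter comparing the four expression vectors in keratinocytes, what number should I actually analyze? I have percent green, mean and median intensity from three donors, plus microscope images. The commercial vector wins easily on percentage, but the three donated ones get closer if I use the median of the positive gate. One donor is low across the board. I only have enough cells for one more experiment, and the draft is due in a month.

I'd analyze percent positive among live single cells as the main outcome, call it "detectable expression", and show the positive-gate median beside it. That median can't stand alone, because the gate discards a weak vector's dimmest cells and makes the vectors look more alike. For total output, use the background-subtracted mean of all live cells. Keep the images for morphology.

Before ranking anything, check which green protein each vector encodes. A brighter one pushes more cells over the gate at identical delivery, and even close relatives such as maxGFP and TurboGFP can score differently. If they differ and you can reclone within two weeks, put one identical reporter into all four before the last experiment. Otherwise, state that your conclusions apply to whole constructs rather than their promoters or backbones.

Keep the low donor unless you have a documented technical failure. Average technical replicates, plot each donor as a connected line, and run a repeated-measures ANOVA on logit-transformed percentages. With three donors, emphasize effect sizes and consistent ranking.

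Spend the last cells on all four vectors at equal molar amounts, topped up to equal mass with carrier DNA, each with the same red reporter plasmid at about 20% of the total. Include mock and single-color controls, and use a fourth donor if available. Comparing green at matched red intensity helps separate expression from delivery, though it won't correct for different green proteins. If those still differ, save pellets for RT-qPCR of any shared transcribed region, with DNase treatment.

Start writing now, since your existing data already support a descriptive comparison.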